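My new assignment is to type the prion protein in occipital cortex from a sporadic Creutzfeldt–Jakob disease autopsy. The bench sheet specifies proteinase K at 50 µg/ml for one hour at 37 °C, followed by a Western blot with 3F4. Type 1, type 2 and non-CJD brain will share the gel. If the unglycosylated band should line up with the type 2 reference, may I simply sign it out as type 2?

Let me think about when that position deceives people. It happens with antibody 1E4 after a gentle digest, around 5–10 µg/ml. Under those conditions, type 1 protein appears at roughly 19 kDa, and protease-sensitive abnormal protein can do the same. I would refuse to type a blot made that way.

My sheet says 50 µg/ml, comfortably past the 25 µg/ml above which type 1 shows its usual dominant band, and my antibody is 3F4. These are the conventional typing conditions. The low-dose problem has no way into this experiment, and I gain nothing by using up cortex on an enzyme titration.

What remains is ordinary quality control. I'll load the lanes equally, give them the same exposure, and confirm that the references run at 21 kDa for type 1 and 19 kDa for type 2, with nothing in the non-CJD lane. I'll follow the sheet as written. If those controls pass and the patient has a strong unglycosylated band at 19 kDa, I'll sign it out as type 2.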